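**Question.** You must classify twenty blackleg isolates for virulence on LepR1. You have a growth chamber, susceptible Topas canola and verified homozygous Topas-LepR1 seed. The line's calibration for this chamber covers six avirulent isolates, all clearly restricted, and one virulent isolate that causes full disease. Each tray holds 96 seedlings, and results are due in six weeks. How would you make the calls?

**Model answer.** A single host stock will represent the gene, and a stock's own shortcomings can pass for an experimental result. The supposedly wild-type yeast X-33, for example, makes histidine poorly and so understates growth rates in unsupplemented medium.

The corresponding error in blackleg requires a background that expresses resistance weakly, letting some avirulent isolates produce large lesions. Here the gene is in Topas, which expresses it strongly, and the calibration spans several avirulent isolates. Ordinary cotyledon scoring is therefore sound.

Inoculate each isolate onto both lines, and score about 32 lesions on eight seedlings per line at 10 and 14 days. Require the parent to exceed about 8 out of 9 by day 14. Call isolates avirulent within the calibrated resistant range, usually 2–5, and virulent when disease approaches the parent's. No second background is needed.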